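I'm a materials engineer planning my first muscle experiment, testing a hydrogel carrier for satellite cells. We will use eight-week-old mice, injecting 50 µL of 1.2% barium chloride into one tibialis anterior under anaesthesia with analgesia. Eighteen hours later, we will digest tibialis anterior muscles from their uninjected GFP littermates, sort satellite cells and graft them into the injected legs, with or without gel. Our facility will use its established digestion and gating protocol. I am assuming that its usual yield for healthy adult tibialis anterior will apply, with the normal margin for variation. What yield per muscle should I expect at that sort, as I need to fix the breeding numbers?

The yield depends on the donors, so I first need to ask whether anything makes them unusual. Barium chloride destroys fibres and activates satellite cells, which would change recovery from an injected muscle. Injury can also prime satellite cells in distant muscles through circulating signals, so the opposite leg of an injected mouse would be a questionable baseline. But these donors are separate, uninjected animals, and they share no circulation with the recipients.

Could sharing a cage expose them? Each injection contains 0.6 mg of barium chloride, deposited inside another mouse's muscle, so any transfer should be negligible. Eighteen hours is also too short for mild social stress to change cell numbers appreciably. At eight weeks the donors are young adults whose satellite cells are largely quiescent, which suits the facility's reference. GFP can spill into neighbouring detection channels, but routine compensation handles that, provided the panel leaves the green channel free.

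For scale, a tibialis anterior weighs roughly 40 to 50 mg and has a few thousand fibres, each carrying a handful of satellite cells. That suggests a resident population of the order of ten to twenty thousand, of which digestion, filtering and gating recover only a part. A few thousand to about ten thousand sorted cells per muscle is plausible, although the facility's records will be more accurate than my estimate.

I am fairly confident that your assumption holds, so expect the facility's usual healthy adult yield with its normal margin. If you need a placeholder until they give you that figure, use about 5,000 cells per muscle, or 10,000 per donor from both legs. Divide the total cells needed for both graft groups by the yield per donor, and breed as usual for your expected fraction of GFP pups.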